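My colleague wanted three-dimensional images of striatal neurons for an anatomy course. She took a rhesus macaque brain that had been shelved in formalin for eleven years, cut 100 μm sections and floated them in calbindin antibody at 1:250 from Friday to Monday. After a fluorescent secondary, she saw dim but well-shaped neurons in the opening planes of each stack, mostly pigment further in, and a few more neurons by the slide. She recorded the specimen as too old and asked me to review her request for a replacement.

The neurons reappear on the far side of the section. Optical loss would leave that side darkest, and destruction of the epitope during storage would hardly spare two surfaces that were only just cut. The antibody probably recognizes its target and has not reached the middle in sufficient amounts.

In long-fixed human brain, such staining can often be rescued by further rounds of fresh primary at the usual dilution, without retrieval or clearing. I would spend about eleven days on the following before replacing the specimen.

She should cut adjacent sections and put them, in PBS, under the culture hood's ultraviolet lamp for 18–24 hours, since autofluorescence can conceal dim cells. Next come 30 minutes in 0.3% Triton X-100 and a two-hour block with 2% horse serum added.

The decisive part is the primary. She should keep it at 1:250 in blocking solution, shaking at 4 °C, and **exchange it for a newly prepared batch every 72 hours, for three rounds in all**. Two would be the starting point at 50 μm. After washing, her 100 μm sections need two hours in secondary at room temperature, then two more in fresh secondary.

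Alongside these, she should stop some sections after one and two rounds and carry others through without primary. With the confocal settings held constant, she can plot background-subtracted brightness against depth and see whether the central gap closes. The shortest schedule giving properly shaped, evenly labeled neurons is the one to keep. If three rounds do not work, another calbindin antibody is the next thing to try.

The evidence comes from human tissue, mostly at 50 μm, and is largely descriptive, so her comparison must establish whether it holds in macaque. A stronger solution or nine uninterrupted days might serve equally well. She should avoid cutting thicker for the course, because the procedure is untested beyond 100 μm.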